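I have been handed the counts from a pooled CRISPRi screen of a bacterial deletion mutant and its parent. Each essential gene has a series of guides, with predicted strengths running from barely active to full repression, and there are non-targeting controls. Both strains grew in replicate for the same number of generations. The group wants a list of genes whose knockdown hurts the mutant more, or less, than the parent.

My instinct is to rank by area between fitness curves. But a gene that is already very sensitive in the parent sits near the floor in both strains, and only its weakest guides can show it getting worse. Averaging dilutes that gap, so I also need to compare fitted fitness at zero strength.

I'll fit log2 fold change relative to controls against strength s, scaled 0 to 1, using f(s) = B/(1 + exp(−H(s − M))). The midpoint M may go negative and f(0) stays free, since weak guides still repress. Flat, depleted curves stay in.

Every gene gets two mutant-minus-parent scores: the mean difference across strengths and the difference at zero. Negative means the mutant suffers more. I'll bootstrap paired 95% intervals, including replicate variation, and report the union of genes where either excludes zero, noting direction and score. Any false discovery adjustment must cover both sets.

How much this adds is poorly established, so I'll check that several well-counted weak guides agree and retest important hits. Genes saturated throughout in both strains need earlier samples or remain unresolved.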